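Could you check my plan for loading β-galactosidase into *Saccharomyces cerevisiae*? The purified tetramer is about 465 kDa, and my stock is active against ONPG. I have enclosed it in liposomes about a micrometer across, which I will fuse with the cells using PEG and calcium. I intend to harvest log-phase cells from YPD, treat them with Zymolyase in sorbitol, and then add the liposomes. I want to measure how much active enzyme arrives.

A hasty run that skipped the digestion would give little activity and wrongly suggest that your liposomes were faulty. Keep the Zymolyase step.

Wall removal is needless work when protein is complexed with the cell-penetrating peptide Xfect, which carries even this enzyme into intact baker's yeast about as well as into spheroplasts. Your enzyme, however, travels inside liposomes that must fuse with the plasma membrane. Fusion requires the two membranes to touch, and the wall holds them apart.

Go ahead as planned. Digest in buffered 1 M sorbitol, and follow progress by diluting small samples into water, where spheroplasts burst. Collect the cells at low speed, wash away the Zymolyase, and add the liposomes, calcium and PEG. Maintain osmotic support until you are ready to lyse the cells.

Include empty liposomes and a mixture without PEG as controls. Wash thoroughly before the ONPG assay, and check the enzyme's location by microscopy, since liposomes stuck to the outside will also contribute activity.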